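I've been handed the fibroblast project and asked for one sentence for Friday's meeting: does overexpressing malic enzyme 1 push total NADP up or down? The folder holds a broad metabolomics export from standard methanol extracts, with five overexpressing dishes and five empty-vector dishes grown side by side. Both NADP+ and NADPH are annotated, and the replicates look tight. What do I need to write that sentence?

I need new cells. Overexpression could change how much cofactor survives extraction, so even tight replicates could have the sign backwards. I can't tell how likely that is. I'll look for contradictions among precursors and pentose phosphate metabolites, then remeasure regardless. That means cold 40:40:20 acetonitrile:methanol:water plus 0.1 M formic acid, three minutes on ice, ammonium bicarbonate to neutralize, and same-day targeted LC-MS against fresh standards for each form. If spikes recover equally from both groups, I'll compare summed moles per milligram of protein. Until then, my sentence says the direction is unconfirmed.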